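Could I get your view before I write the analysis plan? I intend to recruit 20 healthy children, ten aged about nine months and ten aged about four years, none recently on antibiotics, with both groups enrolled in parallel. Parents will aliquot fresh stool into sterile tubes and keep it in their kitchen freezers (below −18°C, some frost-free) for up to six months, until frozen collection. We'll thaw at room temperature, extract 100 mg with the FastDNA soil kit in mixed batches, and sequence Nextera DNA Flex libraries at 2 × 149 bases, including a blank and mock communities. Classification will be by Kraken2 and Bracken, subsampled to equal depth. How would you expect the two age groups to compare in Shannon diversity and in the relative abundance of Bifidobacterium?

I picture a Bifidobacterium cell leaving the gut. It meets oxygen, cools and largely stops growing while a parent fills the tube. If it waits in a nappy, neighbouring E. coli could multiply and dilute its share, particularly in the infants. But that takes warm hours, and freezing fresh stool gives little opportunity.

Next it sits in ice for up to six months, perhaps warming briefly during defrost cycles. Could that distort the community enough to hide the age difference? The cell cannot grow, and its thick wall protects it. A more fragile Bacteroides may rupture, but I only need its DNA, which mostly stays in the tube. At thawing, nucleases resume work, so I would move samples into lysis buffer as soon as they soften. To erase a severalfold difference, losses would have to be large and fall unevenly between ages. With parallel enrolment and similar freezers, I expect only modest shifts.

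Then the wall that protected my cell becomes an obstacle, because an unbroken cell goes uncounted. The FastDNA kit's bead beating is well suited to opening it, mixed batches spread any variation across both groups, and a whole-cell mock would reveal serious under-recovery. The DNA reaching the sequencer should therefore still reflect the community the cell lived in. At nine months, that is usually one shaped by milk, which favours bifidobacteria. By four years, a varied diet supports many more anaerobes, in more even proportions.

I expect higher Shannon diversity in the four-year-olds and higher relative abundance of Bifidobacterium in the nine-month-olds. As rough estimates, Bifidobacterium might make up 20–60% in infants against 5–15% in the older children, with some overlap and a few infants carrying very little. I would write the plan around those two directions and record breastfeeding, which may explain much of the infant spread.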